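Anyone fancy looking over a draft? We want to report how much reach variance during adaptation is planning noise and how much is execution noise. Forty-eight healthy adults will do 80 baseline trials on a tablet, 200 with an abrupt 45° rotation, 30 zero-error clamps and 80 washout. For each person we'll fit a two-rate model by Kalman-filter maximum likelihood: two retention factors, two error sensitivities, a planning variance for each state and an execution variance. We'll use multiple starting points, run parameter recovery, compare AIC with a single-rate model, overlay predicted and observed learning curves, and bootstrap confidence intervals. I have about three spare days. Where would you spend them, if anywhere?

Your headline result is a division of variance, so I'd look at what would expose a wrong division. The model separates the two sources by persistence: planning noise enters a state and carries into later trials, while execution noise affects one reach. The answer therefore rests on the size and correlation of trial-to-trial fluctuations.

Multiple starts deal with local optima, and parameter recovery will show whether 390 trials can separate seven parameters, including two planning variances that may trade off. Neither needs more time. But recovery uses data generated by the model, so it assumes the noise description is right. AIC only ranks your two candidates, and bootstrap intervals can be tight around a biased estimate. The learning curves mainly test the mean, and can look excellent with quite wrong variances, especially if they are one-step predictions that follow the observed reaches.

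That gap matters with an abrupt 45° rotation. People often try out aiming strategies, producing large early fluctuations that later settle, and then drop the strategy in washout. Your constant variances have to absorb that somewhere. Persistent aim changes could be counted as planning noise and isolated guesses as execution noise. This is a risk rather than a certainty, but every listed check could pass while it happened.

I'd spend the days testing whether the fitted model reproduces the variability. Simulate complete sessions from each person's parameters on your exact schedule, without feeding in their observed reaches. Detrend real and simulated data identically, then compare variance and autocorrelation over the first several lags in baseline, early rotation, late rotation, clamp and washout, pooling across people for the short phases.

If the observed values sit within the simulated ranges, and recovery is good, report the split as planned. If only the transitions fail, refit with separate variances there and restrict the claim to phases the model then reproduces. If the mismatch is widespread, report total variability and withhold the planning and execution percentages.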